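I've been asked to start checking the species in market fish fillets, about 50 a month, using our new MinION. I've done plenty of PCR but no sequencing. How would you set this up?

I'd sequence the standard 650 bp COI barcode in one monthly batch, using the Native Barcoding Kit 96 and an R10.4.1 flow cell.

- Cut a rice-grain piece from inside each fillet with a clean blade, freeze a spare, and extract with Chelex or a column kit.
- Amplify with the Ward fish primers or Ivanova cocktail, starting at 35 cycles and 52 °C annealing. Include an extraction blank, a no-template control and a known fish you won't meet at market, and sequence all three.
- Check on a gel, bead clean, quantify by Qubit, and barcode roughly equal amounts following Nanopore's amplicon protocol.
- Run with high accuracy basecalling or better until samples have about 500 reads each, usually within a few hours. If some fall short, run longer rather than loosening barcode matching, which can put reads in the wrong sample. Wash the flow cell for reuse and alternate barcodes between runs.
- Build consensuses with NGSpeciesID and search BOLD, accepting matches of about 99% only when other species are clearly more distant.

Tagged primers with one ligation prep are cheaper once this is routine, while outsourced Sanger is often simpler at this volume and useful for confirming disputed results. Canned fish needs a mini-barcode, and some tunas need the mitochondrial control region.

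Start with a dozen known fish, and check labels against your country's official market names before reporting a substitution.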